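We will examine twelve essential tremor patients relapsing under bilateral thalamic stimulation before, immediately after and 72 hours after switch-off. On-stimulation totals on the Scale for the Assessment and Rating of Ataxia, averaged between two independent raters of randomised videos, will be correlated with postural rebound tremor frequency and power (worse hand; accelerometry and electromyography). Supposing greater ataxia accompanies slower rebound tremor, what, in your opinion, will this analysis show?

The analysis should show a negative correlation between the on-stimulation ataxia total and rebound tremor frequency, with the more ataxic patients having slower tremor after switch-off. The supposition does not determine whether tremor power will also correlate with ataxia.

The scale's nose-finger item does score tremor, which raises the question of whether the two measurements simply capture the same thing. For that to explain the result, tremor would have to drive much of the spread in ataxia totals. Yet this item contributes at most 4 of 40 points, whereas gait, stance, sitting and speech together contribute 24. It also grades the amplitude of kinetic tremor during stimulation, while the variable of interest is the frequency of postural tremor without stimulation. Larger tremors do tend to be slower, but a difference of a point or two acting through that indirect link is unlikely to create the relationship. The overlap bears more directly on power, which is itself a measure of amplitude, and leaves the frequency prediction intact.

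The measurements suit the question. Accelerometry and electromyography give an objective frequency, and averaging two independent ratings of randomised videos limits scoring noise and expectation. With twelve patients, the coefficient must reach roughly 0.58 in magnitude for two-sided significance at the 5% level, so a strong association should be detected, while a moderate one may appear only as a downward trend with a wide confidence interval.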